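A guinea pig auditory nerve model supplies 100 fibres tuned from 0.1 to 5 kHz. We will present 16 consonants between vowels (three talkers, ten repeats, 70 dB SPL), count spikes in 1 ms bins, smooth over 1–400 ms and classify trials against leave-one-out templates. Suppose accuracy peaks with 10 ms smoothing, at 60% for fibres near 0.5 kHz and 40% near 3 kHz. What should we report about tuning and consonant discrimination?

My first question is whether the analysis handicaps the higher-frequency fibres. Bins of 1 ms cannot represent phase locking above about 500 Hz, so I could be discarding information that the 3 kHz fibres carry. To explain a gap of 20 percentage points, though, that fine timing would have to be both substantial and useful to this classifier. Guinea pig phase locking starts declining below 1 kHz and is weak by 3 kHz. Accuracy also peaks at 10 ms smoothing, which removes nearly all carrier timing even at 0.5 kHz, and it gets worse as I move towards 1 ms. Both groups are therefore being compared on slower changes in firing rate, which these bins capture well. Finer bins are very unlikely to close the gap.

Next I wonder how far the difference generalises. At 70 dB SPL, fibres can saturate and respond well away from their characteristic frequency. Speech also has more energy at low frequencies, and the neighbouring vowels carry consonant cues in their transitions. These could contribute substantially to the advantage, but they are part of how the fibres encode these sounds. They limit the claim to this level and stimulus set without making the comparison wrong.

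I would report that, in this model, fibres tuned near 0.5 kHz discriminate these consonants better than fibres near 3 kHz, at 60% versus 40% correct, with both far above the 6.25% chance level. Performance is best with 10 ms smoothing, indicating that the classifier benefits from the time course of firing on roughly that scale, more than from millisecond detail or counts over long windows. I would show accuracy against characteristic frequency and smoothing width, and specify that the result applies to these vowel-consonant-vowel stimuli at 70 dB SPL, over the modelled range of 0.1–5 kHz.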